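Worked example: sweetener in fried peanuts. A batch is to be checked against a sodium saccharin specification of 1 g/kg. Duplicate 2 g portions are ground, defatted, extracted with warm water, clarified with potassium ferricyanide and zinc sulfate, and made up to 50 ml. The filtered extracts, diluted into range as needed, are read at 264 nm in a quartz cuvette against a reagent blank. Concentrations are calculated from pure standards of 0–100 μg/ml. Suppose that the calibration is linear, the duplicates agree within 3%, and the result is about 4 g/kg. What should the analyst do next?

Let's follow the saccharin. At the specification, our 2 g portion holds 2 mg, giving 40 μg/ml in the flask. Our result corresponds to 160 μg/ml, so we have an extra 120 μg/ml to explain.

We grind and defat, and the salt stays with the solids. Warm water dissolves it without appreciable breakdown. Some may remain in the meal or the clarification precipitate, but that lowers the result. Could leftover starch, fat or protein change how strongly saccharin absorbs? We would need a fourfold enhancement, which isn't credible in a dilute, clarified solution.

Now we ask what travels with it. Peanut phenolics, nucleotides, aromatic amino acids and browning products from frying dissolve in water, survive clarification at least in part, and absorb near 264 nm. With no separation before the cuvette, we count them all as saccharin. Saccharin absorbs weakly here, so the whole excess amounts to roughly 0.8 absorbance units before dilution. Around 1 mg of stronger absorbers per gram of peanuts could supply that, which is entirely plausible. Ferricyanide also absorbs here, and our blank cancels it only if equal amounts remain dissolved in blank and sample. We should check that reagent, since the usual Carrez salt is ferrocyanide.

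Our checks can't reveal this background. The standards and reagent blank contain no peanut, and the duplicates share the same interference. Even spike recovery could look perfect, and standard addition would not remove an additive signal.

So we hold the batch without reporting a failure, because 4 g/kg is probably a substantial overestimate and compliance is still unknown. Next we reanalyse by HPLC, confirming the separated saccharin peak by its spectrum or by mass spectrometry, alongside comparable unsweetened fried peanuts and a spike at 1 g/kg. We judge the batch on that result, expressed as sodium saccharin.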